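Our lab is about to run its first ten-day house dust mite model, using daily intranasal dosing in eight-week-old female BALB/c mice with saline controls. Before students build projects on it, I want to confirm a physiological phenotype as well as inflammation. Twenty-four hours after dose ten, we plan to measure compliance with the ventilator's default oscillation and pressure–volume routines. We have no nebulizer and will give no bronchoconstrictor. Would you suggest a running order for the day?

The size of the compliance loss in this model depends on the maneuver that measures it. Expect almost none by oscillometry, a slight one in partial loops from air-filled lungs, and about a third in full-range loops from degassed lungs. Your defaults alone could make a working model look like a failure, even with the partial loop reaching 40 cmH₂O.

Keep the 24-hour time point, designate full-range compliance as the primary outcome, and proceed as follows:

1. Anesthetize and cannulate the mouse, and check for leaks.
2. Give the customary deep inflations and collect both default measurements.
3. With the mouse deeply anesthetized, remove the lung gas by oxygen absorption. The animal will not survive this, which is why it comes after the other recordings.
4. Raise the pressure in a ramp to 40 cmH₂O, then lower it to −10 cmH₂O.
5. Compare exposed and saline mice separately for each maneuver.

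A deficit here would not by itself demonstrate tissue stiffening or trouble with everyday breathing. If the last loop separates the groups, record the phenotype as "reduced full-range compliance" and have the students adopt that endpoint.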